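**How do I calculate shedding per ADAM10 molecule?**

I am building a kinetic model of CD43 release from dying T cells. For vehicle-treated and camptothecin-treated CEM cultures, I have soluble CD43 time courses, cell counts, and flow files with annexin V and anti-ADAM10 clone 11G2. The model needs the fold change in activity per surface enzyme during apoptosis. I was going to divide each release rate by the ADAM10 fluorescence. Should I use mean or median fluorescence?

**Best answer**

Neither gives a safe denominator. Clone 11G2 can nearly stop staining apoptotic T cells while ADAM10 keeps shedding. The likely reason is that exposed phosphatidylserine draws its epitope toward the membrane. If the antibody missed nine tenths of the enzyme, your parameter would be inflated tenfold.

1. Obtain an independent denominator. Sort intact annexin V-positive and annexin V-negative cells, checking caspase status in aliquots. Treat equal numbers with membrane-impermeant biotin on ice, quench, lyse and capture on streptavidin. Quantify mature ADAM10 by denaturing immunoblot, including no-biotin and cytosolic-protein controls.
2. For flow time courses, validate another extracellular antibody or tag against that blot and knockout cells, because it could be hidden too.
3. Stain cold, unfixed cells with that reagent, fixable viability dye and annexin V in calcium-containing buffer. Run 11G2 in parallel, and omit annexin V from one tube to check interference. Then fix, permeabilize and stain active caspase-3.
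4. In dye-excluding cells, calculate R = (apoptotic signal − apoptotic background) / (live signal − live background) for each reagent. A far smaller 11G2 ratio favors masking, while similar declines favor true loss.
5. Check for removal of the enzyme. Add 10 µM marimastat to a separate culture from 40 minutes before induction onward, where preserved staining would suggest cleavage. Image prelabeled ADAM10 to look for internalization.
6. Measure CD43 release with and without GI254023X, and take the difference as the ADAM10-dependent rate. Express it per cell, allowing for the live cells remaining in treated cultures.
7. Calculate the apparent fold change per enzyme as (apoptotic rate / live rate) / R, using the independent R.

Do not simply set R to 1. Masking rests on indirect evidence, and constant abundance has not been demonstrated. Until you measure R, model release per cell and leave activity per molecule undetermined.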